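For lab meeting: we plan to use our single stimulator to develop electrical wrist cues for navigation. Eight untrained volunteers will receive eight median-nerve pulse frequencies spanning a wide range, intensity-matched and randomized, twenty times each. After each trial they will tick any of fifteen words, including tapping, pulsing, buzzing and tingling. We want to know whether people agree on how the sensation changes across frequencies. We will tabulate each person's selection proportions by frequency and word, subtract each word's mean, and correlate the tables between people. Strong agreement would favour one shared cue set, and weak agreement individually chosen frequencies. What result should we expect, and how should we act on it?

I expect slow pulses to feel like separate events and faster ones to merge into something continuous in nearly everyone. Intensity matching limits strength as an alternative cue, and randomization spreads adaptation across frequencies. Twenty repeats give each proportion a standard error of at most about 0.11, adequate for large changes. So the data should capture the progression, and I need to ask whether the correlation will.

Suppose two people feel exactly the same change at exactly the same frequency. One switches from tapping to buzzing, and the other from pulsing to tingling. Their tables vary in different columns, so the correlation is zero, although the same frequencies would serve both perfectly. Subtracting each word's mean removes a general fondness for that word, but does not align synonyms. With untrained volunteers and fifteen freely chosen, overlapping words, some of this seems likely.

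The reverse can happen too. Over a wide range, shared words for the extremes could produce a strong correlation even if people differ on the middle frequencies. My guess is therefore positive but modest, uneven agreement, with its size depending heavily on vocabulary. Navigation only requires that people tell the cues apart and learn their meanings.

The same trials can get closer to that question. Within each person, I can calculate how far apart the word profiles are for every pair of frequencies, using separate halves of the trials to check that the separations repeat. These eight-by-eight distance tables can be compared between people regardless of which words they favoured, and my two hypothetical volunteers would now agree perfectly.

As planned, there is a real risk of building individualized cues to solve a difference in wording. I would keep the experiment but base the decision on those distances, adopting a shared set if enough frequencies are well separated for everyone, and individualizing only if the usable separations fall in different places.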